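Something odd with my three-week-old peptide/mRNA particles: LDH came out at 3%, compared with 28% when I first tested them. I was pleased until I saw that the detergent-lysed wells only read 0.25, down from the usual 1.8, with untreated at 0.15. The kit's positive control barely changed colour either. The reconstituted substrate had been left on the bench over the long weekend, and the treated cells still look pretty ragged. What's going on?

Your LDH substrate has almost certainly gone off, so the 3% isn't usable. The kit's positive control supplies its own enzyme, and its failure points to the detection reagents. Reconstituted substrate deteriorates with warmth and light, and a long weekend on the bench could easily do it.

Your window between untreated and fully lysed cells is now just 0.10, so 3% represents 0.003 absorbance units, well within noise. The ragged cells suggest the particles are still toxic, although this plate can't tell you how much.

Here is how I'd get a trustworthy number:

- Reconstitute fresh substrate and test the positive control with old and new side by side. Strong colour with only the new one settles it in about 30 minutes.
- Reassay any leftover supernatants, including the controls, if they have spent only a few days at 4 °C. Freezing can reduce LDH activity.
- Otherwise, repeat with stored particles, fresh particles, untreated cells, lysed cells and a medium-only blank, in triplicate. Match the original dose, cell density and timing, and expect the lysed wells to return to around 1.8.
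- Measure expression in the same experiment, because aged particles can become gentler simply by losing their activity. Some, such as WRAP5 particles after a month or more at 4 °C, can become gentler and still express well, but I wouldn't assume that of yours.

If fresh substrate also fails, check the assay buffer, expiry date and wavelength (490 nm for most red formazan kits), then try another kit. If the positive control recovers but the lysed wells stay low, check cell numbers and lyse with about 1% Triton X-100 for 30 to 45 minutes.

Should you still get low LDH from ragged cells with working controls, add particles to some lysate to see whether they inhibit the assay. Trypan blue or propidium iodide gives you an independent check on membrane damage in the meantime.

Freeze the new substrate in single-use aliquots at −20 °C, protected from light, and run the positive control before committing your samples.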